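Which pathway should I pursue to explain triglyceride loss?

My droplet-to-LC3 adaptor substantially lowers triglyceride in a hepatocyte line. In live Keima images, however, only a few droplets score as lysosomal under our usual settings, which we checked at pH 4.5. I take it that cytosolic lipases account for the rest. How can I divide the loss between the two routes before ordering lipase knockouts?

You can't assign the remainder to cytosolic lipases yet. Forced lipid delivery can leave lysosomes less acidic, hiding their contents from Keima, and can prompt them to release cargo outside the cell. Your subtraction would credit both to cytosolic lipolysis. A pH 4.5 check detects neither. Steps 3, 4 and 6 below matter most.

1. Compare against an equally expressed adaptor that cannot bind LC3. Perilipin-derived targeting domains can increase fat storage by themselves.
2. Outline droplets on the sum of both Keima channels, subtract background, and compute I560/I440. Apply one cutoff everywhere, the 99th percentile from neutralized cells, and show whole distributions.
3. In every condition, image tagged LAMP1 and a neutral lipid dye in separate channels, and score enclosure in three dimensions. LysoTracker cannot substitute, because it misses weakly acidic lysosomes too.
4. For each condition, record the above-cutoff fractions of enclosed droplets (s), free droplets (b), and all droplets (p). Estimate the lysosomal fraction as (p − b)/(s − b). Use direct enclosure counts when s approaches b. If s is always high, thresholding suffices.
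5. Estimate pH around enclosed droplets against clamps spanning 4.5–7.5, avoiding brightness corrections that assume full acidity. Starving the cells won't settle this, since it boosts both autophagy and acidification.
6. After about six hours in serum-free medium, measure triglyceride in both cells and medium, and stain unpermeabilized cells for surface LAMP1. Induced secretion should disappear with TRPML1 or SYT7 knockout if it is lysosomal. That control matters because hepatocytes also secrete lipoproteins.

If export occurs, some of your missing triglyceride passed through lysosomes without being broken down. Images show only current residents, so they cannot apportion cumulative loss alone.

These concerns rest mainly on engineered tethering in cell lines, and the size of the undercount is unknown. Your own s values and medium measurements should guide which knockouts you order.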